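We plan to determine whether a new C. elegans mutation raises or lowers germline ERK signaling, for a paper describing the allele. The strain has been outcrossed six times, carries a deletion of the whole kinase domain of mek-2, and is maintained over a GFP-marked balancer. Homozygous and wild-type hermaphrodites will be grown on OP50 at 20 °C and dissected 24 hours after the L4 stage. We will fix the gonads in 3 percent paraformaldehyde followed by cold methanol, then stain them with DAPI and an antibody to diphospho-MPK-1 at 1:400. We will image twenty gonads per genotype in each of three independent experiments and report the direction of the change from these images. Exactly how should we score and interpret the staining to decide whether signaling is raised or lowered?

MEK-2 is the kinase that phosphorylates both activating residues of MPK-1, and the antibody recognizes that doubly phosphorylated form. Deleting the whole kinase domain should therefore abolish the signal, unless something specific intervenes.

Loss of negative feedback could increase upstream activity, but that activity would still need MEK-2 to reach MPK-1. Maternal product from the balanced mother could support early development, but any remainder in an adult would only soften the loss. A background mutation is unlikely after six outcrosses, and even a linked one would hardly replace the missing kinase. Heterozygotes can be excluded by their GFP, and a general staining failure would be evident in the wild type.

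Anatomy matters more. Mutant germ cells are expected to arrest in pachytene and fail to make normal oocytes, which carry the brightest wild-type signal. A whole-gonad average would therefore mix lost phosphorylation with missing cell types. That could distort the size of the decrease, though it offers no route to a true increase, and scoring the pachytene region largely avoids it.

GFP-negative homozygotes and wild types should be stained in parallel and imaged at identical, nonsaturating settings. On coded images, the proximal half of the pachytene region should be outlined using DAPI alone, taking the corresponding position where mutant nuclei are disorganized. Each gonad's score is the mean antibody intensity there minus that of its distal mitotic zone, where signal is normally minimal. The twenty scores per genotype should be averaged within each experiment, and the three mutant-minus-wild-type differences reported with their mean and confidence interval. Oocyte presence and staining should be described separately.

A consistently negative difference means lowered signaling, and a flat mutant profile should be described as having no detectable activation. Faint, uniform fluorescence is not evidence of residual activity. The expected result, with very high confidence, is that germline ERK signaling is lowered, probably to background, and the planned experiment is sufficient to show it.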